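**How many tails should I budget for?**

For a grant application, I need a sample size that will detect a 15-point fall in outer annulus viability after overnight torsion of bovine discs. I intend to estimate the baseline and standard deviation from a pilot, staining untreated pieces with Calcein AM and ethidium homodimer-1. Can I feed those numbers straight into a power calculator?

**Accepted answer**

Only if you digest the pilot pieces first. Stained directly, healthy bovine outer annulus reads a few percent viable because most living cells stay unlabelled. Your standard deviation would describe a staining failure, and the baseline would leave no room for a 15-point fall.

Give the pieces 1 hour at 37°C in 1 mg/mL Collagenase P before the dyes, and expect a baseline around 90%. Include fresh live and killed controls for each region sampled. Calculate your sample size from the between-tail variation in that digested pilot, and prepare the main experiment identically.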